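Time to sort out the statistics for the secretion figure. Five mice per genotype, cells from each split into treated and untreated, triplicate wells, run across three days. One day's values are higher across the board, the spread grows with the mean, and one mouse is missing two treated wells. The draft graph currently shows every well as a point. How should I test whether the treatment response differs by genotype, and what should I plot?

Log-transform the values and test the genotype by treatment interaction, with the mouse as your unit, so n is five per genotype. Logs deal with the growing spread and make the response a fold change.

Average the logged wells for each mouse and condition, then subtract untreated from treated. Compare these ten differences between genotypes with Welch's t test. Back-transform the difference and its 95% confidence interval to report a ratio of fold changes. A mixed model on the twenty means, with genotype, treatment, their interaction, day and a random mouse intercept, is useful if you also want baseline comparisons.

Provided each mouse's two conditions ran together, a day that scales everything up cancels out. If fold responses also vary by day, fit the differences with genotype and day as factors. Check that both genotypes ran on each day, since no model can separate them if they never overlap. Keep the mouse with missing wells, using its remaining treated well, and note this in the legend.

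Plot each mouse's untreated and treated geometric means joined by a line, grouped by genotype on a log axis, with symbols marking the day. Add a second panel showing one fold change per mouse, with each genotype's geometric mean and 95% interval, and put the P value there.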